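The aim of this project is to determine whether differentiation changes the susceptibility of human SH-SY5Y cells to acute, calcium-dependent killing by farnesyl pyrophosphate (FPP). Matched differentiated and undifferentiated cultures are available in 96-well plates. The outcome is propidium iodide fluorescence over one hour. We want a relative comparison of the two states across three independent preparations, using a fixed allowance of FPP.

**Exposure.** FPP will precede calcium by 10 minutes. Dosing directly into a physiological buffer risks precipitating the lipid and may take several times more of it. Cultures will be washed twice with calcium-free PBS and covered with 80 µL of 0.9% NaCl containing 2.5 µg/mL propidium iodide. Following a baseline reading, they will receive 20 µL of 5× FPP in saline. After the fixed delay, CaCl₂ will be mixed in to 2 mM, defining time zero.

**Analysis.** Readings taken every 30 seconds will be expressed relative to baseline and compared between states at matched doses. The approximate P815 threshold of 9–12 µg/mL is only a guide, so both states will be titrated, beginning with 6–30 µg/mL.

**Validity.** Each state must remain attached and exclude dye with either FPP or calcium alone. Because the precipitation explanation is unconfirmed, preliminary wells will receive the two additions in opposite orders in saline and be examined microscopically. Conclusions will apply to this assay and will not be extended to potency in nervous tissue.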